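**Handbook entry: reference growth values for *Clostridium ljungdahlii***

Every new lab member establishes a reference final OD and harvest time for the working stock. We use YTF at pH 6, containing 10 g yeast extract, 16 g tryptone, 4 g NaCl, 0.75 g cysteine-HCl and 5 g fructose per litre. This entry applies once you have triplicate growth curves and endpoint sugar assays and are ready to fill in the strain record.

The most important action is to test 20 µM added iron(II), supplied as 5.6 mg/L iron(II) sulfate heptahydrate. The recipe above is iron-limited, and supplementation can give about two-thirds more biomass in half the time. Matching curves and zero residual sugar conceal this, because iron-starved cells continue fermenting.

1. Record CO₂ transfer rate, or sample sugar and OD frequently. Carbon exhaustion produces an exponential climb and an abrupt fall. A prolonged plateau with fructose present signals another limit, and falling pH does not prove that acid is the cause.
2. Run a fructose-free flask, avoiding sugar carryover. Any early peak it shares with the other flasks comes from growth on the complex ingredients.
3. Double the yeast extract, the tryptone, and both. A delayed plateau suggests that they carry the scarce nutrient, although doubling is unlikely to cure the shortage.
4. Add iron and other candidates singly, using one preculture so that inocula match. Compare salts at equal metal concentration to exclude the counter-ion. If nothing works, examine pH and product inhibition.
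5. Titrate 0, 5, 10 and 20 µM iron to find the dose. Fit cumulative CO₂ at plateau onset, in mmol/L, as a + b × added iron. Omit flasks without a plateau, since they give only lower bounds. The medium supplies about a/b µM, and you must add (expected total CO₂ − a)/b. At two CO₂ per fructose, this recipe should yield about 56 mmol/L.
6. Verify that the supplemented rate climbs until fructose is exhausted, showing that the limit has been lifted. Remeasure OD and time for the record.

The suggested dose rests on one strain and little replication in nitrogen-ventilated flasks. Repeat the check for new ingredient lots and for sealed bottles, where more CO₂ may be refixed. The calculation does not apply to growth on gas. Hold iron constant in enzyme comparisons, because it shifts products from acetate towards ethanol.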